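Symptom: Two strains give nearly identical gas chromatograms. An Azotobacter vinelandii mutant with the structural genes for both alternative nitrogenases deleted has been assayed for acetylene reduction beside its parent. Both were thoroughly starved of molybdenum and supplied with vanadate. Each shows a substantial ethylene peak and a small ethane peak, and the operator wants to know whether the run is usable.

Likely cause: Parent-level ethylene with around 0.6% ethane can be genuine here. The mutant builds up NifDK, which may accept the vanadium cofactor, so ethane need not come from alternative nitrogenase proteins. This mechanism remains unconfirmed.

Action: Before discarding the run as contaminated, check cell-free blanks, confirm the deletions by PCR, and blot for NifDK, VnfK and VnfG. Measure cellular Mo, allowing roughly 0.2 nmol ethylene/min per pmol. If blanks and deletions check out, NifDK is abundant and Mo cannot explain the rate, keep the data and stop treating this strain as a negative control.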